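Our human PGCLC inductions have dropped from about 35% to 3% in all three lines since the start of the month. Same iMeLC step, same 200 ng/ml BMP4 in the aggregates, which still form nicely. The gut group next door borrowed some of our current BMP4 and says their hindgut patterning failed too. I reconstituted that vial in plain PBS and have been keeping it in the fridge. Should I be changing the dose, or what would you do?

Keep the dose at 200 ng/ml and replace the BMP4. Three lines failing together, plus another group's failure with the same material, points strongly to that vial. BMP4 is poorly soluble at neutral pH and sticks to plastic without carrier, so weeks in plain PBS in the fridge could leave very little active protein. Aggregates form perfectly well without it, and raising the dose would only mean guessing at a stock that is still declining.

Reconstitute a new vial according to its datasheet, usually in sterile 4 mM HCl with 0.1% BSA at 50 to 100 µg/ml, although some formulations call for water or citrate. Spin it down before opening and give it about 15 minutes to dissolve. Freeze single-use aliquots in low-binding tubes at -80°C, and add it to the medium on the day. Tell the gut group too, so they don't start changing their protocol.

For the next induction, split one batch of iMeLCs between new BMP4, old BMP4 and none, keeping everything else the same. One line is enough, and recovery to around 35% on day 4 with only the new vial settles it. For a quicker answer, give iPSCs each stock at 10 to 20 ng/ml for an hour and stain or blot for phospho-SMAD1/5 alongside untreated cells. Use a low dose because 200 ng/ml can mask a partial loss of activity.

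If the new vial is also weak in that assay, try another lot or borrow an aliquot that is known to work. If it signals well but induction stays low, check what else changed at the start of the month, beginning with the KSR lot, then the Activin A and CHIR, especially any stocks stored the same way. Should those check out, test for mycoplasma and thaw earlier cells. I expect the fresh BMP4 will be all you need, though.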